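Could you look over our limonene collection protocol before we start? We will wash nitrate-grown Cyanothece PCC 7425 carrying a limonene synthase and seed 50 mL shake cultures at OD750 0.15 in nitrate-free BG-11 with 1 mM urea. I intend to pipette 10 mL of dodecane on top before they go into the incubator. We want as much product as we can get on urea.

Hold back that 10 mL until 72 hours. Although nitrate cultures of your strain tolerate an immediate overlay, dilute urea cultures lose both growth and limonene. Waiting helps, but about half the nitrate yield is the most to expect.

Keep solvent-free flasks on both nitrogen sources alongside. If the bare urea flasks outgrow the delayed ones, dodecane is still costing you growth, so try other delays and compare limonene per culture volume. If they match and both trail nitrate, attribute that growth deficit to the urea medium and keep the 72-hour addition.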